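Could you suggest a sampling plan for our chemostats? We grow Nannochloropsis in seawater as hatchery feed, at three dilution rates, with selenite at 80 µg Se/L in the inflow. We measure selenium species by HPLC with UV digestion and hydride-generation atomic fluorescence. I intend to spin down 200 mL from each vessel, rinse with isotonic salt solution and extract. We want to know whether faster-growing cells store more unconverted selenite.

Change the rinse before you sample. Your fluorescence detector responds equally to selenite from inside and outside a cell, and salt solution can leave the surface-bound portion in place. If that portion varies among vessels, it could pass for a growth-rate effect.

Add 25 mM sodium phosphate to calcium- and magnesium-free saline (0.6 M NaCl, 2.4 mM NaHCO₃, pH 7.5). This strips more selenite, probably through competition, with little loss of organic selenium. Give each pellet three cold washes, recovering it each time at 3,800 × g for 10 minutes at 4 °C, then freeze it straight away in liquid nitrogen.

The procedure is not established for continuously growing cells, so begin with a pilot. Take six portions of one harvest and wash them once, twice or three times, with or without phosphate. Judge by the extracted cells, because attached selenite may never show in the washings. Look for selenite per cell to bottom out with organic signals intact. If both decline, check salinity and recovery of these small cells. Then compare dilution rates in terms of putative, wash-resistant selenite.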